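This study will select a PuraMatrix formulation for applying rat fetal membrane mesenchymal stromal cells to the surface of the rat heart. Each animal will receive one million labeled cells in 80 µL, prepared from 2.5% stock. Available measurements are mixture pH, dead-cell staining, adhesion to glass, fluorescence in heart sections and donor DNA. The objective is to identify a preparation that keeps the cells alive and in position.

**Candidates.** Only unneutralized peptide will be eligible. NaOH causes aggregation and extra cell death, while sonicated aggregates can pass both bench screens and still detach from the heart. A pH of 4–5 is expected and will not count as failure.

**Preparation.** Final concentrations of 0.8%, 0.9% and 1.0% will use 26, 29 and 32 µL of sonicated stock. Each will be brought to 40 µL at about 10% sucrose, then mixed gently with 40 µL of cells in Hanks' balanced salt solution immediately before dropwise application. Weaker gels adhere poorly, and 1.2% or more injures cells.

**Screening.** Dead-cell fractions must be comparable to saline controls at 10 and 60 minutes. A 20 µL drop must not run during five minutes on a vertical slide.

**Primary outcome.** Selection will rest on retention after one hour with the chest closed, calculated as recovered donor DNA divided by that in the applied dose. Sections must confirm a labeled surface layer.

**Interpretation.** DNA will not be treated as evidence of survival, and conclusions will not extend beyond one hour.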